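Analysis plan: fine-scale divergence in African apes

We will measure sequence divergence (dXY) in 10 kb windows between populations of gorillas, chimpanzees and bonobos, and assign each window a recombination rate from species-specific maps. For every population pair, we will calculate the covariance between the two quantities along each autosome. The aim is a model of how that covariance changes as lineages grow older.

Every calculation will run twice, once on the full chromosome and once on windows between 25% and 75% of its length. With 1 Mb windows and a human map, at least one great ape chromosome gives opposite answers: covariance is positive and grows with split time overall, but is negative and declines in the central half. Its ends, high in both recombination and divergence, conceal the interior trend. Findings vary among labs, and our resolution and maps are different, so we will test this directly.

We will regress covariance on split time for both window sets. Slope intervals will come from resampling multi-megabase blocks, with identical draws for all pairs because they share windows and ancestry. We will repeat this with 20% and 30% removed from each end, and at 1 Mb for comparison.

Declaring a reversal will require a full-length interval wholly above zero and central intervals consistently below it. Any interval containing zero will count as unresolved. We will publish both slopes and give the interior its own model term wherever a reversal holds.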